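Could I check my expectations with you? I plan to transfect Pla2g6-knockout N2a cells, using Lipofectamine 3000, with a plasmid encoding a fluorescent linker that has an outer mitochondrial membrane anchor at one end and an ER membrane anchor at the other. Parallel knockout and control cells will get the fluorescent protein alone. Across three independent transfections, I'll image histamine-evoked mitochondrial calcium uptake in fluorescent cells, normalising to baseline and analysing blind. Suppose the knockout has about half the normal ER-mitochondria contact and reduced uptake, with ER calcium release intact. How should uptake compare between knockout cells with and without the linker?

Uptake should be higher with the linker, moving towards control levels. The mitochondrial uniporter needs the high local calcium found near ER release channels, so with release intact and contacts halved, pulling the membranes together addresses the likely defect. Could overexpressed linker end up away from contacts? Some may, but a molecule anchored in one membrane can catch the other and create a new contact, and any stray excess has no obvious way to boost histamine-evoked uptake. Your fluorescent-protein controls also share the transfection stress. So I'd expect a larger baseline-normalised peak, though perhaps not complete rescue, which would support lost contact as a cause of the reduced uptake.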